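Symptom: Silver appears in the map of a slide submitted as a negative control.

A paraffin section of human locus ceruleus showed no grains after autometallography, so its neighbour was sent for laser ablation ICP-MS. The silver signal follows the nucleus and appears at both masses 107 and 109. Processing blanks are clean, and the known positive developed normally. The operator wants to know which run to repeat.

The controls passed and the signal follows the anatomy, so neither run needs repeating. Ablation detects any form of silver, including forms that the more sensitive stain probably cannot develop. Sparse evidence suggests that roughly half or more of grain-free cases carry a mappable metal in this nucleus. Record this one as ablation-only, and find your own rate by applying both techniques to every case. Where grains and silver coincide, assign the grains to silver only if potassium cyanide pretreatment of a neighbouring section eliminates them. Follow local cyanide handling procedures.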